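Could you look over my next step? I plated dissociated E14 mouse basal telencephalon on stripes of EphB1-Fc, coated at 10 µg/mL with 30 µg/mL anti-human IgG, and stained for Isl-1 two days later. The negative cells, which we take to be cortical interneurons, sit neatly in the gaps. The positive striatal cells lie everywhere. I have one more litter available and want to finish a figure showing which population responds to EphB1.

Most people would repeat that condition and call the striatal cells unresponsive. However, a coating that repels interneurons can be too weak to stop their neighbors. Use the litter to test fivefold more protein: 50 µg/mL EphB1-Fc clustered with 80 µg/mL antibody, alongside your current recipe. Give each dose an Fc-only control matched in molarity and antibody, and score the populations separately. Expect striatal cells to gather on the stronger stripes while interneurons still avoid them. Before your figure legend says they stop, check their movement by time-lapse imaging.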